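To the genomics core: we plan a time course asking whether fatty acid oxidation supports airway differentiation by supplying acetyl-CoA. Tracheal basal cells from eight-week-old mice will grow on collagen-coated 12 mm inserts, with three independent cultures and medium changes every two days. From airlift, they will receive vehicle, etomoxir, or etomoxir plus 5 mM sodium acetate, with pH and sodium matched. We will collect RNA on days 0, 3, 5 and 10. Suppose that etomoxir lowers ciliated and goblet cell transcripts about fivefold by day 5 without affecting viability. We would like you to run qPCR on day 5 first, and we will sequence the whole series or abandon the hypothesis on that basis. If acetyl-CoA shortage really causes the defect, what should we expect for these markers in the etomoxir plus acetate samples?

My first thought is that acetate should restore the markers. Etomoxir blocks CPT1-dependent entry of long-chain fatty acids into mitochondria, whereas acetate becomes acetyl-CoA through ACSS1 in mitochondria and ACSS2 in the cytosol and nucleus. But since a negative result would end the project, I need to ask whether rescue could fail with the hypothesis still true.

Could the acetate run out? Assuming 1 mL of basal medium, 5 mmol/L × 0.001 L gives 5 µmol every two days, a substantial supply for one small insert. Sodium and pH are matched, and preserved viability argues against cell loss. Is day 5 too early? The defect is already measurable then, and acetate is present from airlift, so it only has to prevent it.

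Could the cells fail to use it? Activation needs synthetase capacity, ATP and free CoA. Etomoxir can sequester CoA at high concentrations, and I don't know your dose. Acetate also does not replace the reducing equivalents from beta-oxidation itself. These limits could make rescue incomplete.

Could acetate push the markers down in its own right? This is the possibility I cannot dismiss. Acetyl-CoA feeds histone acetylation and lipid synthesis, and differentiation depends on removing acetyl marks as well as adding them. A sustained 5 mM is far above usual plasma levels and might hold basal cells in an undifferentiated state. It could also raise malonyl-CoA, inhibiting any remaining CPT1 activity. Acetate might thus correct the shortage while suppressing the same transcripts, and your three arms could not distinguish that from no rescue. This is only an inferred risk, but matching pH and sodium does not address it.

On balance, I expect ciliated and goblet transcripts to rise above etomoxir alone, probably without fully reaching vehicle levels. I am only moderately confident, and not enough to treat a flat result as a refutation. I would run the day 5 qPCR with one addition, an acetate-only arm in each culture. Sequence if acetate shrinks the etomoxir deficit by raising the inhibited samples. If acetate alone lowers the markers, failed rescue is uninformative, whereas if it is harmless, failed rescue counts against the hypothesis without excluding it.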